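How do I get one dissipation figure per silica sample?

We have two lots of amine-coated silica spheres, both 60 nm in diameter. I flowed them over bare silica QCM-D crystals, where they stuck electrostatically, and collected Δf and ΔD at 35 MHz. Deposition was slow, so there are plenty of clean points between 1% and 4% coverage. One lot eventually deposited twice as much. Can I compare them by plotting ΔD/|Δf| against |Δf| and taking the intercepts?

Yes, you can. Such intercepts become unreliable when linkers hold particles above the crystal, because the ratio then keeps rising as coverage drops. Your spheres sit directly on the silica, so ordinary linear extrapolation is appropriate.

Zero the signals before deposition, fit a straight line to ΔD/|Δf| versus |Δf| over your 1–4% points, and compare the intercepts at the same overtone. Leave out later data, since frequency stops being linear in coverage above about 5% and dissipation usually peaks near 20%. The unequal final amounts then do not enter the comparison.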